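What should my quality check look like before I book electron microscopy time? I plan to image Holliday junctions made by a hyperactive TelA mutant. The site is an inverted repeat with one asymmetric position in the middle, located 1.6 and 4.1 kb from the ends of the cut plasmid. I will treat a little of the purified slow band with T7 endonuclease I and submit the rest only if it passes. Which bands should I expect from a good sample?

A good sample may show mostly 1.6 and 4.1 kb bands. Those are single arms, which can be the main products when this nuclease cuts junctions made by hyperactive TelA mutants. Your one asymmetric position leaves that essentially unchanged. Mark the textbook two-arm positions as well, at 3.2, 5.7 and 8.2 kb, but if you insist on seeing them you could throw out perfectly good material.

For the check, 3 units at 30 °C for 2 to 10 minutes is workable. Run the digest on native agarose between an untreated aliquot and some unreacted linear plasmid given the same nuclease dose. Make sure, too, that your mutant isn't doing ordinary telomere resolution, since that makes fragments of the same two lengths. If arms turn up in a control, find out why before booking anything.

Single arms won't tell you which way round the sites paired, but you don't need that to pass the sample. If controls are clean and the nuclease consumes the slow band while the linear plasmid survives, book the session with either pattern.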